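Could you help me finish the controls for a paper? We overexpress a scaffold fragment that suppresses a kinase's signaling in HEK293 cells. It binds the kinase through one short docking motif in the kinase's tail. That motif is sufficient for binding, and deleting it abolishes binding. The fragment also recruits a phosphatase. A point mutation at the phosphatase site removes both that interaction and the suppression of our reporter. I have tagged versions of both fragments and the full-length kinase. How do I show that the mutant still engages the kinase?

Co-immunoprecipitate the full-length kinase with the wild-type and mutant fragments side by side, using exactly the constructs from your reporter assay.

That comparison can mislead when an inhibitor grips its target at two or more sites, since a surviving grip can bring the target down after another has failed. Your kinase offers one motif, which is both necessary and sufficient. Nothing else would hold the complex together if that contact broke, so you do not need a panel of kinase deletions.

1. Transfect the kinase with the wild-type fragment, the mutant fragment or the tag alone. Keep the cells, DNA amounts and harvest time the same as for the reporter.
2. Lyse all samples in the same mild buffer and save some of each as input. Check that the two fragments are similarly abundant, because a scarce mutant could fail to suppress for that reason alone.
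3. Capture the fragments by their tag, wash identically, and blot for fragment, kinase and phosphatase. The tag-only sample shows how much sticks nonspecifically.
4. Using unsaturated exposures, subtract background and divide each partner's signal by the signal of the captured fragment. Compare mutant with wild type across independent transfections.
5. Run the reporter on parallel wells, so that binding and suppression are measured under the same conditions.

If the mutant recovers the kinase about as well as wild type while losing the phosphatase, write that the mutation preserves kinase association and that the results support a requirement for phosphatase binding in suppression. If kinase recovery clearly falls too, the mutation is not selective, and you should try another substitution on the phosphatase-binding surface.

Describe retained binding as association, since a pull-down from overexpressing cells does not measure affinity. With that wording, the ordinary full-length control is enough for your question.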